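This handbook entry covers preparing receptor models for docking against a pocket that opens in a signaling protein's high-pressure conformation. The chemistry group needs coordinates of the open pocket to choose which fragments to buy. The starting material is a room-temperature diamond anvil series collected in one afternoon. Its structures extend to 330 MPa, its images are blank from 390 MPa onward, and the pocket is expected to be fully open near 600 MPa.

1. Postpone docking, because the last usable structure may precede the transition and favor the wrong fragments.
2. Incubate a fresh crystal near 260 MPa, two-thirds of the failure pressure, for 12–16 hours. Uninterrupted compression is thought to mix conformers and destroy order.
3. Confirm the pressure, ascend to 600 MPa, and collect after drift ends, so the images describe one state.
4. Release coordinates only if the volume curve breaks and the density shows an open pocket. This recipe comes from a single protein, so the hold may need adjusting.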